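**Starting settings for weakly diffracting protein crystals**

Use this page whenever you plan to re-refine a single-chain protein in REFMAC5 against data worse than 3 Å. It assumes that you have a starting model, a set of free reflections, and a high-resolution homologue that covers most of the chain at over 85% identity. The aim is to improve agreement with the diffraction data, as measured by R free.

1. Set `MAKE HYDROGEN NO`. Although riding hydrogens add no refined parameters, they usually raise R free in these refinements by about half a percentage point.
2. Keep automatic X-ray weighting, because hand-tuning usually leaves R free slightly higher.
3. Run 40 cycles with ProSMART restraints from the closest homologue, to supply structural detail that the data lack.
4. Remove the external restraints. Homologue and jelly-body restraints give the lowest R free more often in succession than together or singly.
5. Refine the output for 20 jelly-body cycles with `RIDG DIST SIGM 0.01`.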